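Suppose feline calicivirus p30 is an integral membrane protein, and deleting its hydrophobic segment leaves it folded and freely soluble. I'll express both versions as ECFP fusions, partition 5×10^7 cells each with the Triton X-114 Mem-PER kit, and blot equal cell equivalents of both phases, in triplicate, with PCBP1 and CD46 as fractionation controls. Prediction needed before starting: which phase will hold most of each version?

I am comparing two fusions that differ by a hydrophobic segment, and Triton X-114 separates proteins largely by whether they bind detergent micelles. What else could distinguish them, or fail to cancel?

Both carry ECFP, but a shared tag could still mislead me if it dictated partitioning. To pull both into the detergent phase, it would need a substantial exposed hydrophobic surface, and ECFP is a soluble barrel with a polar exterior. Its likelier effect is the reverse, adding hydrophilic bulk that leaves some full-length fusion in the aqueous phase. A true membrane anchor generally still binds micelles with a domain this size attached, so I expect some spillover without a reversal. Since the deletion is folded and soluble, I have no reason to invoke aggregation.

Then I wonder whether the two phases are measured alike. Their volumes differ, but equal cell equivalents account for that. Their detergent contents also differ, which can distort lanes, so I would dilute or clean up the fractions as the kit directs while preserving those equivalents. CD46 and PCBP1 cannot guarantee identical recovery of p30, but a separation or blotting failure large enough to reverse the result should show in them.

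I predict that most full-length p30–ECFP will be in the lower, detergent-rich phase with CD46, and most of the deletion fusion will be in the upper, aqueous phase with PCBP1.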